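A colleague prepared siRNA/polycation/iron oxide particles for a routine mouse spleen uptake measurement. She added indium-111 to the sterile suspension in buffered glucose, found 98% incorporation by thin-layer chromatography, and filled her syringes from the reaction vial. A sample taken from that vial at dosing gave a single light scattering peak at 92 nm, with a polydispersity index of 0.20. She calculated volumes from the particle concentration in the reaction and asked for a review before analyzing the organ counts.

Her preparation is sound. Complexes like these can form micron-sized aggregates when desalted into PBS on a PD-10 column, and such a pool should be filtered through 0.22 µm PVDF and reassayed before dosing. Her particles, however, went directly from the reaction vial to the syringe, with no resin contact or buffer exchange. The size reading also represents what the mice received. The reaction concentration was therefore the right one to use. She can proceed as usual, dividing each organ's activity by the net injected activity, with both corrected for decay to the same time.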